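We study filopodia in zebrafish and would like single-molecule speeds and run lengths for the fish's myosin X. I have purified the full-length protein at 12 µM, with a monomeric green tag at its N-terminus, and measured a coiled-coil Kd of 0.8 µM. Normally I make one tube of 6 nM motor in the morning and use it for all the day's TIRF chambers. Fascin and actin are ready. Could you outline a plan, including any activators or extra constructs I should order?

Order nothing yet, but give up the morning tube. Diluting immediately before each chamber is the change most likely to matter.

At total chain concentration C, free monomer is M = (Kd/4)(√(1 + 8C/Kd) − 1), and the dimeric fraction is f = 1 − M/C. Your protein is about 83% dimeric at 12 µM and 1.5% at 6 nM. The second number looks discouraging, but it applies only after equilibration. Until then, f(t) ≈ 0.015 + 0.82·exp(−k_off·t). Your Kd does not supply k_off, and borrowing a typical on-rate would be guesswork. Autoinhibition is no reason to stop either, as only a minority must be active.

1. Keep your present tag, and hold the stock at 12 µM.
2. Attach bundles or single filaments, block the chamber, and find focus. Have buffer containing 50 mM KCl and 1 mM ATP ready.
3. Dilute to 6 nM and load straight away. Go back to the stock for each new chamber.
4. Film for a few minutes at 5–10 frames per second. Plan for runs of a few seconds at several hundred nanometers per second, then adjust for your protein. Drop to about 2 µM ATP to resolve steps.
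5. Using unbleached fields, plot runs per actin length per minute against time since dilution. This defines your usable window.
6. Load a sample that has stood diluted for comparison. Fewer runs would support dimers carrying over from the stock.

The evidence for this approach comes from one myosin X, whose dimer fraction and lifetime are unmeasured. Your version could separate before you finish loading.

If so, try a leucine zipper joined to the complete antiparallel coiled-coil by a flexible linker of about twenty residues. Fusions that disturb the geometry can lose half their speed or more on bundles, so validate speed and steps on both tracks against whatever full-length runs you can collect.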